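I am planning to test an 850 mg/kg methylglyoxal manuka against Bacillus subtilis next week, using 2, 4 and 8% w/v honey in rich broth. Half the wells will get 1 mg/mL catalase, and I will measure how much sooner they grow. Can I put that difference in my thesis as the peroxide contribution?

Only as an upper estimate. That catalase dose usually shortens the delay from reagent methylglyoxal (MGO) in broth too, so you could overcredit peroxide, although rescue within real honey is unconfirmed.

Add replicate MGO wells at 17, 34 and 68 mg/L, with and without catalase. If catalase shortens their delay beyond scatter, first try a range: the hours saved in honey at the top, and those hours minus the hours saved in matched MGO at the bottom, stopping at zero. Call this range unvalidated, and put any MGO rescue beside your honey result.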